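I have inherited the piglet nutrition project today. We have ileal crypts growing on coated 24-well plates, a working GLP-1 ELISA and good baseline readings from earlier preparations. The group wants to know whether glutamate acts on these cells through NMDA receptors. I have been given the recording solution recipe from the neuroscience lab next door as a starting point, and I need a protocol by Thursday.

Each secretion value will come from dividing supernatant GLP-1 by the sum of that amount and whatever I lyse off the plate. Crypts lost during washing will cost me signal, while crypts lost during stimulation can masquerade as a response.

That makes me wary of the borrowed recipe, which leaves out magnesium to relieve channel block. Adherent crypts can come off quickly in such solutions, probably because calcium is a poor substitute at integrins. The warning rests on one laboratory's observation, so I must check it in pig cultures myself. Tolerance in GLUTag cells tells me nothing here.

I will wash in 1.2 mM MgCl₂ throughout. Spare wells will get a full mock assay at 1.2, 0.6, 0.3 or 0.1 mM, with marked fields counted at both ends. I will only stimulate below 1.2 mM if retention, LDH leakage, basal output and forskolin/IBMX responsiveness are all unchanged.

If nothing lower passes, I can try modest KCl depolarization with matched KCl controls. Either way, I will spin the supernatants, inspect every plate and describe a flat result as inconclusive.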